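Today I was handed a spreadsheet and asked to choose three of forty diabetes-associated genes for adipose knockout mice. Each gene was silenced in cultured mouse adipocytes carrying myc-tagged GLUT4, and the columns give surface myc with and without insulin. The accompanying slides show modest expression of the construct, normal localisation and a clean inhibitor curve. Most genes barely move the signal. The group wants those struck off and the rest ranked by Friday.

Striking a gene off assumes that this line would have shown its effect. The slides don't tell me that. Tagged GLUT4 can look healthy in all those ways while overlooking knockdowns that disturb the native protein, so I could discard our best candidate.

I need about ten known regulators, such as Rab10, Stx16 and Trarg1, depleted equally in this line and its parent. I'll measure surface myc in one, native surface GLUT4 in the other and surface transferrin receptor in both, at zero, submaximal and maximal insulin. After dividing each signal by its non-targeting control, I'll regress reporter-line responses on parental responses for each cargo and dose.

A GLUT4 slope near one, with only replicate-sized scatter, would support ranking from the spreadsheet. A flat slope beside good receptor agreement would implicate the reporter, and no multiplier would restore the order. Two flat slopes would send me back to transfection and noise.

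This failure is documented for just one construct, so ours may be fine. On Friday I'll label the quiet genes unresolved and request parental retests before we order mice.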